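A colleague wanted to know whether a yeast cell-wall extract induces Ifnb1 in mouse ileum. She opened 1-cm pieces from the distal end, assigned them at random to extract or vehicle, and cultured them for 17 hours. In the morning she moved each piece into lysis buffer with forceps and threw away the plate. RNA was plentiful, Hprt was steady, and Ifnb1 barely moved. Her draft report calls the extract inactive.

That conclusion is premature. Overnight, ileum sheds villi into the medium, and they can hold the entire detectable response. She may have discarded the responding cells with the plate, while the remaining wall supplied her reassuring RNA yield and Hprt values. She should repeat the culture, spin the medium and rinses (starting at 500 × g, five minutes, 4 °C), and extract the pellet separately from the tissue. She should also pair extract and vehicle pieces within each mouse by Peyer's patch status, because villi from patch-bearing pieces can respond more strongly.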